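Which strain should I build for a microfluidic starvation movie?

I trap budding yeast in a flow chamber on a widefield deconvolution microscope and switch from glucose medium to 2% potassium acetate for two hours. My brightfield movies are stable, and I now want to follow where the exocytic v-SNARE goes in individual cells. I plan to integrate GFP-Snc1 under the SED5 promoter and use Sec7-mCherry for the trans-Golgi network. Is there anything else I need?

Best answer: Tag Snc2 instead, with one N-terminal GFP at its own locus under that promoter. At such low expression, GFP-Snc1 turns diffuse in nearly all acetate-starved cells, so your movies would suggest that hardly any compartment carries the v-SNARE. GFP-Snc2 stays bright on a few enlarged trans-Golgi puncta. Identify them with an integral membrane protein, such as Drs2-3xmCherry or N-terminally tagged Tlg2, and confirm the overlap in your chamber. Starvation can release peripheral Golgi proteins, so Sec7 needs validation before you trust it after the switch.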